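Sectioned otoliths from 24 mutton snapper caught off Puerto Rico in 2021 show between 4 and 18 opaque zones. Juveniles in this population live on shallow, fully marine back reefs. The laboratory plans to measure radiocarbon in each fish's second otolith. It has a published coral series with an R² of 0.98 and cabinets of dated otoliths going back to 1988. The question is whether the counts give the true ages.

An otolith keeps the carbon it lays down, so its core records the water of infancy and its edge records the water shortly before capture. An edge can therefore be dated without counting any zones.

Let local otolith Δ14C fall by s per year, as it has since roughly 1980, reaching E at capture. A fish of true age A has a core value of approximately C = E + sA.

Now suppose the coral runs D above local otoliths. Reading age from it means solving C = E + D + s × (apparent age). Equating the two expressions gives:

Apparent age − A = −D/s.

At 2.3‰ annually, a coral just 5‰ high will agree with counts that are about two years short, while correctly aged fish plot beneath it. Adding D to every point leaves R² unchanged, so 0.98 says nothing about this error. Location cannot settle it either, as even a colony beside a river may read high.

The cabinets let you measure D. Choose 25 to 30 specimens covering several sites and three decades. Use age-0 otoliths whole, and mill adult edges about 0.2 mm deep on the ridges flanking the sulcus. Assign each sample the middle of its formation period, regress Δ14C on date, and calculate 95% prediction intervals. Compare this line with the coral in both height and slope where they overlap. If the archive holds other species, check that known-age mutton snapper juveniles fall inside the intervals.

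Next, free each adult core by milling and cleaning a channel around it. Its date, with all terms in years, is:

Capture year − zone count + fractional spawning time + half the period sampled.

Add up the squared departures of the cores from the otolith line. Recalculate after moving all ages one, two and three years each way. A minimum at zero supports the counts, whereas a minimum with years added indicates underageing. A near tie leaves a one-year bias unresolved.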